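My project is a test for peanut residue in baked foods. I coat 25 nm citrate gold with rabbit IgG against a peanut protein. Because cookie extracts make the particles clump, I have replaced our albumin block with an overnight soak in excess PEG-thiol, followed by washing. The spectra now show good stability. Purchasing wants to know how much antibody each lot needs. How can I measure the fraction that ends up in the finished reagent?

Changing the blocker may have changed that fraction drastically. Adsorption is workable with albumin, but overnight excess PEG-thiol and washing can leave no measurable IgG, even when you coat first without saturating the gold. Experience differs among labs, so make two lots and see.

For one, keep your present procedure. For the other, first attach 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate, using 2.5 linkers per IgG in pH 8.6 HEPES-buffered saline overnight at 4 °C. Its sulfur end fastens the antibody to gold. Coat both lots for two hours at 4 °C with roughly ten IgGs per particle, then block and wash them alike.

Determine the particle amounts by absorbance. Treat aliquots with DTT, then SDS at 95 °C for 15 minutes, and remove the gold. Read the released IgG by fluorescent SDS-PAGE against native and PEGylated standards. The retained fraction is recovered IgG per particle divided by offered IgG per particle. Assaying supernatants from before and after blocking will show where any loss occurs.

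Budget provisionally for losing half of the linked antibody, and verify each lot.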